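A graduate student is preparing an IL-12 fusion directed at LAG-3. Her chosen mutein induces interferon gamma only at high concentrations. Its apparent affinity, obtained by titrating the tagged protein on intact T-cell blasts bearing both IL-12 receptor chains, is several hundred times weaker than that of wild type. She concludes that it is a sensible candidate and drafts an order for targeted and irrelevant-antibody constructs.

**Her affinity comes from intact cells with the complete receptor. Why does that matter?**

It shows that attachment to cells is defective, which an antibody can compensate for.

**When would weak affinity be misleading?**

It can mislead when measured against one isolated chain. The mutein might still grip cells through the other chain and gain little from another anchor. Her measurement excludes this.

**What should she do?**

She should order both constructs as planned, then measure rescue on LAG-3-positive cells as control EC50 divided by targeted EC50.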